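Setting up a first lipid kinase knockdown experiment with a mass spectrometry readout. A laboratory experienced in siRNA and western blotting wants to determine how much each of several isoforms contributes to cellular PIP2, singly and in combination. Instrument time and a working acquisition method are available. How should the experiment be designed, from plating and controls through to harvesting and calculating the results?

I'd compare single, pairwise and complete knockdowns, using PIP2/PI as the main readout wherever PI is stable. Pilot two independent siRNAs per isoform first, aiming for at least 80% protein loss.

- Seed six-well dishes identically to reach about 80% confluence at 72 hours. Allow three lipid wells, one blot well and one counting well per condition, and run three independent experiments.
- Start at 10 nM per siRNA, equalising totals with non-targeting siRNA. Include non-targeting and mock controls, plus ionomycin (5 µM, 5 to 10 minutes) to demonstrate PIP2 loss. Blot every isoform to catch compensation.
- Aspirate and immediately quench with ice-cold 1 M HCl, then scrape, pellet and freeze at −80 °C.
- Add PI, PIP and PIP2 internal standards before acidic extraction, and derivatise as your method requires. Randomise injections, with blanks and pooled QCs.
- Divide each lipid by its standard and compare PI across conditions first. Combined PIP5K knockdown may lower PI even in viable cells, hiding PIP2 loss.
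- If PI holds, calculate PIP2/PI and PIP/PI relative to non-targeting controls. Analyse log ratios with experiments as the replicates.

If PI changes, normalise to protein or cell counts from parallel wells. If these are too noisy, report the effect as undetermined and measure the combined contribution with 30 minutes of pan-PIP5K inhibition, rechecking PI.

Don't expect contributions to total 100%, since a combined drop exceeding the summed singles suggests redundancy. If knockdown is poor, use CRISPR, or a degron if adaptation masks the effect.

Freeze a batch of identical reference pellets now, and extract one with every run.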